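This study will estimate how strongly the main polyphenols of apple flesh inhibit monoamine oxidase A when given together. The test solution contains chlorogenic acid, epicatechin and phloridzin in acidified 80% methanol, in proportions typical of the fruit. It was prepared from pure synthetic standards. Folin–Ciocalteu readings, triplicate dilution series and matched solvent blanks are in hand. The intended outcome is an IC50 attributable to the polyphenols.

Acidified methanol extracts of apple flesh can carry thaumatin-like protein, and that protein fraction inhibits monoamine oxidase A. Such extracts need a gel check for the 33 kDa band, and separation, before polyphenols receive the credit. This solution was made from synthetic standards, however, so it has no source of fruit protein and needs neither step.

We will normalise rates to the matched solvent blanks and fit a four-parameter logistic curve. We will report the IC50 and its confidence interval in gallic acid equivalents, attributing the inhibition to the polyphenol mixture.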